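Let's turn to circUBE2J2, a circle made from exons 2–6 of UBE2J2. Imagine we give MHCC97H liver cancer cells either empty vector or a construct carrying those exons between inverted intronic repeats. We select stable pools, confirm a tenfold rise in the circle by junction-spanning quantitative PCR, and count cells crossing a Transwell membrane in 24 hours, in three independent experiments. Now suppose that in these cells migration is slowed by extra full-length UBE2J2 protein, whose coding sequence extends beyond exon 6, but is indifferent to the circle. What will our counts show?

An empty-vector comparison works well for conventional expression constructs because the intended product is the main thing added. A circle construct meets that assumption less well, since back-splicing is incomplete and linear transcripts are also made, which junction PCR does not measure. Here, however, those transcripts contain only exons 2–6. The coding sequence continues beyond exon 6, so neither they nor any concatemers can supply full-length UBE2J2. A truncated product would lack the C-terminal membrane anchor, and there is no particular reason to expect it to reproduce the full protein's effect.

The construct could still act indirectly by raising endogenous UBE2J2, for example by diverting microRNAs from its mRNA. That would require enough competition to raise the protein appreciably, and shared coding exons make a poor decoy for regulation that mostly acts through the 3′ untranslated region. The inverted repeats pair within the vector transcript and should not redirect splicing of the native gene. Measuring host mRNA with primers beyond exon 6 would readily confirm this.

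The counts should therefore be about the same in both pools, within experimental scatter, despite the tenfold rise in circle. The construct does not provide the protein that slows migration.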